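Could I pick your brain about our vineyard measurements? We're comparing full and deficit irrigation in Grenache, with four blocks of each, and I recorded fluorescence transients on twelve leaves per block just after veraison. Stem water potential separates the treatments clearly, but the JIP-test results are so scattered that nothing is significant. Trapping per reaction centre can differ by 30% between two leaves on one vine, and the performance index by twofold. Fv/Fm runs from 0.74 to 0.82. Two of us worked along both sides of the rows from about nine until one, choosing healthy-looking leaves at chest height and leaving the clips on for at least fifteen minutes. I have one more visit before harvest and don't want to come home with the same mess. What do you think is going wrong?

My best bet is that light history is swamping the treatment effect. You mixed sunny and shaded sides over four warming hours, and fifteen minutes of darkness won't erase those differences.

Next time, measure before dawn. Failing that, use one canopy side within a 90-minute early morning window, clipping for 30 minutes. Tag leaves the day before, choosing similarly exposed main-shoot leaves at matching nodes, since chest height mixes ages.

Alternate treatments, with each person measuring both. Avoid veins, seat the clips fully and fix the flash intensity. Measure a few leaves together first to catch operator or instrument differences.

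Analyse block means, and try adding side and time to your existing analysis. If tighter data still show nothing, that may be real, as PSII often tolerates moderate water deficit.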